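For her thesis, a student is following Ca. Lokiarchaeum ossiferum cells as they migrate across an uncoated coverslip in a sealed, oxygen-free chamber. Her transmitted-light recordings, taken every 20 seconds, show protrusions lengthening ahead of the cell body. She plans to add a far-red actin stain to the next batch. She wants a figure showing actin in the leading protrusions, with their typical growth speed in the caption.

Choose the original SPY650-FastAct, giving it at least three hours at 1:1,000. Brightness depends on how much probe reaches and binds this divergent actin, which eukaryotic performance cannot predict. FastAct reveals bodies and moving protrusions, yet SiR-actin and FastAct_X barely register.

Every fluorescent protrusion has also been exposed to the probe, so its speed equals the native speed multiplied by a factor, r. Here r is roughly one half, but only loosely known. Stained movies alone cannot separate these two quantities. The caption's speed must therefore come from unstained cells of the same batch.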